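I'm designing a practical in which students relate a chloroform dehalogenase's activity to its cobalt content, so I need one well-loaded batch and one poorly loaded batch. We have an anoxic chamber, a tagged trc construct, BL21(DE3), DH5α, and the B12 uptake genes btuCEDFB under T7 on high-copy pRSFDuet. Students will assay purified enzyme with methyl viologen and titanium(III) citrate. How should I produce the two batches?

Your materials invite you to create the low condition by withdrawing an activator while leaving its target in place. That often leaves some function, and an abundant target can make the remainder substantial. Movement researchers meet this when they tell people to stop aiming deliberately. Some aiming probably persists and gets counted as unconscious learning.

For you, the instruction to stop would be moving the uptake plasmid into DH5α, which has no T7 polymerase. Its many copies may still yield enough transporter through background transcription, though that explanation is untested. Your intended poor batch could be well loaded, spoiling the contrast.

Make both batches in DH5α, where trc expression can give considerably more activity than in BL21(DE3). Include the helper for the high batch and leave it out for the low one. Expect about a twofold difference in loading and activity, but do a pilot, because loading varies greatly between enzymes. Add 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, add iron and cysteine, and induce overnight at 15 °C with 1 mM IPTG. Purify anoxically and measure cobalt per enzyme before the class.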